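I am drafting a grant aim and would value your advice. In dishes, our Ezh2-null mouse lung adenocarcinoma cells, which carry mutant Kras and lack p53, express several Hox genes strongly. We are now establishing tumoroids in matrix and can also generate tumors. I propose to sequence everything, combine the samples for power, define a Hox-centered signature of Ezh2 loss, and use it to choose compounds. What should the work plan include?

Your Hox result comes entirely from dishes, while your aim concerns tumoroids and tumors. In those settings, expect Hox genes to remain unexpressed after Ezh2 deletion. The small share of H3K27me3 peaks that survives in null tumoroids lies mostly at promoters, including those of Hox and other master regulators.

First, and above all, rebuild the hypothesis around tissue-lineage genes that lose the mark. Foxp2 is a good lead. State explicitly that you expect no Hox expression in either tumoroid genotype.

Second, abandon the combined analysis. Collect monolayers, tumoroids and freshly sorted tumor cells, record cell cycle profiles, and estimate three separate genotype effects. A program enriched on plastic may be depleted in 3D, so averaging could erase it.

Third, examine unfiltered Hox counts. A ratio between a few stray reads means nothing, so call such genes unexpressed.

Fourth, document absent EZH2 protein and reduced bulk H3K27me3. Reviewers then have no reason to read Hox silence as incomplete deletion.

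Fifth, profile H3K27me3 in the tumoroids themselves. Admit a gene to your target signature if its peak is lost or reduced twofold or more, and its expression rises in both tumoroids and sorted tumors at log fold change above 0.5 and FDR below 0.05.

Sixth, add back either functional or catalytically dead EZH2. Only the functional protein should lower a target controlled by methylation.

Seventh, evaluate compounds in tumoroids and grafts. Heightened sensitivity to BET inhibition can go unseen in dishes, although exposure time may contribute, so keep it comparable.

In your limitations paragraph, say that support for this pattern is confined to this mouse model and that culture media differ as well as shape. EZH1 preserving the mark in slowly cycling cells remains a conjecture. Any extension to other organs, EZH2 inhibitors, or Eed or Suz12 knockouts needs fresh expression and chromatin measurements.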